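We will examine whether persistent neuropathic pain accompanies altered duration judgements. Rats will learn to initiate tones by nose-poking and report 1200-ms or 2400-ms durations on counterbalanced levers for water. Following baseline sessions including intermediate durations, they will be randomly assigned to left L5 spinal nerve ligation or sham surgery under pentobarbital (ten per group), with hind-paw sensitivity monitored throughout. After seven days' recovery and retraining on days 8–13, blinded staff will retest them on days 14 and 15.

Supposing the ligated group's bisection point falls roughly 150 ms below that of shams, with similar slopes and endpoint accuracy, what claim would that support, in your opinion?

A lower bisection point means that ligated rats begin choosing "long" at shorter durations. With the midpoint expected at roughly 1700–1800 ms, a 150-ms difference is about 8–9%, a modest but meaningful change.

L5 ligation can affect posture and movement, so I considered whether impaired performance could produce this pattern. General difficulty with the task should increase errors at 1200 and 2400 ms or flatten the curve, and neither occurs here. A left-sided injury might encourage use of one lever, but counterbalancing makes that lever "long" for some rats and "short" for others, so a side preference should largely cancel across the group. The rats also initiate each tone and report by choosing a lever, so slower movement does not itself change the answer recorded. Motor impairment is therefore an unlikely explanation.

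Randomisation, sham surgery and blinded testing support attributing the difference to the nerve injury, and the baseline sessions allow each rat's change to be measured. The result concerns how durations are classified, without identifying whether timing, memory or the decision criterion has changed.

Provided the difference is statistically reliable and paw testing confirms continuing hypersensitivity, it supports the claim that persistent neuropathic pain is accompanied by altered duration judgements. Two weeks after ligation, rats classify intermediate tones as long more readily than shams do, consistent with relative overestimation of duration, while their ability to discriminate durations is preserved.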